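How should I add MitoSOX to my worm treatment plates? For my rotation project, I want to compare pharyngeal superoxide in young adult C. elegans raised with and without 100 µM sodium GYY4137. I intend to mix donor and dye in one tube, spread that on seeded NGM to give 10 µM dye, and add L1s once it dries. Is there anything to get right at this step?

Going straight to imaging could have you reporting an antioxidant effect on the strength of a disabled dye. That donor can quench MitoSOX when they share a plate, so a dark pharynx wouldn't tell you that superoxide is low. Concentrated premixing might contribute, but the cause isn't known, so don't count on separate tubes to solve it.

Make your first batch without worms. Spread four kinds of seeded plate: your mixture, dye plus vehicle, donor only, and vehicle only. Mix exactly as you intend to, calculate concentrations over the whole agar volume, and incubate for as long as the larvae would grow. Then compare the mixture minus donor only against dye plus vehicle minus vehicle only. Should the dye control barely register, give both dye groups the same oxidizing treatment.

Equal fluorescence lets you proceed, though nearly dark worms would still need a second method. If the mixture is dimmer, leave the dye out during growth and try staining washed worms afterward. That isn't guaranteed to work, so validate it, and switch to a validated independent sensor if it fails.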